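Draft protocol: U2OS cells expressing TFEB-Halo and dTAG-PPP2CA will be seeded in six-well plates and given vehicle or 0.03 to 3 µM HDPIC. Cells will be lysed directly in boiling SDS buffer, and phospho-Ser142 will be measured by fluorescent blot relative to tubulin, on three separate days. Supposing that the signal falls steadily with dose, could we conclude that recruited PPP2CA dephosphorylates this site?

Comments: Many reviewers would ask about phosphate loss after harvest, but boiling SDS stops the phosphatases.

The weaker point is that one form of a protein is being compared with an unrelated protein. Such a ratio drops both when that form is converted and when the target as a whole becomes scarce, and a compound that binds the target may cause either. Tubulin would stay level while TFEB-Halo disappeared, so you could assign Ser142 to PPP2CA although the phosphorylated fraction had never changed.

The conclusion would therefore not follow. The chloroalkane HDPIC depletes TFEB-Halo dose-dependently, even without active recruited phosphatase, and produces no detectable shift. Its covalent attachment might be responsible, but that has not been shown. The same enzyme does act on TFEB through a different bridge, so revise the protocol to test the pairing itself.

1. Prepare TFEB-Halo lines with active dTAG-PPP2CA, the H118Q mutant or dTAG alone. Adjust transduction to equalise levels, as the mutant can express poorly.
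2. Run the doses in each. Report the full TFEB smear over tubulin, and phospho-Ser142 over total TFEB.
3. Claim dephosphorylation only if the latter ratio falls in a way that requires HDPIC and active enzyme.
4. If TFEB merely fades, substitute bromoTAG for Halo and repeat with non-covalent BDPIC, starting at 100 nM for two hours.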